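It is tempting to read a smaller shared fraction of mutated genes as less parallel evolution. Yet mutations detected once, in one population, add to the total without adding to the overlap. A treatment that produces many scores poorly, however repeatable its enduring changes.

Colocalisation invites a similar mistake. In super-resolution images, a scarce protein yields so few photons that noise probably drags down its correlation with a membrane marker. A change in amount can then resemble a change in position. Both statistics answer to a second quantity.

**Worked case**

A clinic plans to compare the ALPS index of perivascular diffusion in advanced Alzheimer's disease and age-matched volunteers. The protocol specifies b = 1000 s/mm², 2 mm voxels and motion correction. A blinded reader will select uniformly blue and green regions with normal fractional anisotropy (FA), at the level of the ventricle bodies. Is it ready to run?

The selection rule leaves a second quantity uncontrolled, and groups that differ in it will differ in score. Here it is the share of fibres running left to right, which lifts ALPS much as abundance may lift correlation. In a simple model where diffusivity along these fibres is four times that across them, a 10% share in one region turns 1.40 into about 1.53. If the patients have lost some of these fibres, their index would be less inflated and their deficit exaggerated.

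The plan needs amending, because neither uniform colour nor normal FA excludes crossings. Calculate λ2/λ3, the middle tensor eigenvalue over the smallest, and black out the colour map above about 1.8. Verify on pilot scans that coherent tracts survive, then fix the cutoff. Place 2 × 2 voxel regions in the remaining bands of each hemisphere, and report both indices, since masking may also remove real signal.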